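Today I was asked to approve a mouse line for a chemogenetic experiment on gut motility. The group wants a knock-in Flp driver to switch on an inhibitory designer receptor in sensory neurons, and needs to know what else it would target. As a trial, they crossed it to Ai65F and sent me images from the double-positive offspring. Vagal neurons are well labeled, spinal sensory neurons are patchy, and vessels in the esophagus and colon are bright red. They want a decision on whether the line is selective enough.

A quick verdict would reject this driver for targeting blood vessels, when Flp may never have been active in them. Ai65F can make real tdTomato in gut, tracheal and bladder vessels by itself. That signal can recur in every animal and survive an antibody check, yet say nothing about where a different Flp-dependent allele will turn on. I will call it probable background until I see the right comparison.

So my main request is for Ai65F mice with no driver. I need esophagus, colon, both kinds of ganglia and any other organ covered by my approval, since background varies by organ. Reporter copies, staining and exposure should match the trial.

Next I will judge neurons and vessels separately. Any population that is red in both genotypes cannot be counted as a driver target on this evidence, and my report will say why. In situ hybridization could tell us whether those vessels also express the gene. If control vessels are dark, I have a real targeting concern. Support for the background pattern is limited and qualitative, so I must leave that outcome open.

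I will raise transient embryonic expression only if the label needs Flp. Failing to find adult transcript would not settle the matter, because leak looks the same.

Then there is coverage. Good vagal labeling does not guarantee good spinal labeling, and the cross might miss most of the relevant spinal neurons. I will ask for agonist responses or single-cell transcripts for the targeted gene in each ganglion, including nonfluorescent cells. Dividing double positives by labeled cells gives predictive value, while dividing them by assay-positive cells gives sensitivity.

If spinal coverage is poor, I want the functional assay repeated in intact ganglia to exclude a culture artifact, followed by a second reporter. Patchiness with both would implicate the driver, and I cannot promise that homozygosity would fix it. Finally, the designer receptor allele needs its own checks, because it may share neither this reporter's background nor its efficiency.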